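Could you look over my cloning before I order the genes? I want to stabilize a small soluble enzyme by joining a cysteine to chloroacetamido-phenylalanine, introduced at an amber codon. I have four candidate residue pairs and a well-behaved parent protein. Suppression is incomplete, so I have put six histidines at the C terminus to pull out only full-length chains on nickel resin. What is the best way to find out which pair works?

Order the genes without those histidines. They would exclude truncated chains, but tagged, nickel-purified proteins carrying your electrophile can emerge as dimers and oligomers, and you might abandon a good pair. A cleavable tag is no sure remedy, since chains may join before you cut it off.

1. Choose an ion exchanger and pH from your enzyme's isoelectric point and stability. If it binds SP Sepharose at pH 6.0, load in 20 mM potassium phosphate with 10 mM NaCl and run a gradient to 500 mM NaCl.
2. Inspect the fractions for truncated protein and pool the full-length material.
3. Concentrate it and leave it overnight near pH 8.5 so that remaining staples can close, then exchange into pH 7.0 buffer.
4. Compare each variant with the parent by SDS-PAGE, and confirm closure by a 36 Da loss.
5. Choose using both melting temperature and activity, since a complete staple guarantees neither.

The warning about tags comes from limited experience with myoglobin. If your enzyme proves difficult to purify untagged, run both routes side by side.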